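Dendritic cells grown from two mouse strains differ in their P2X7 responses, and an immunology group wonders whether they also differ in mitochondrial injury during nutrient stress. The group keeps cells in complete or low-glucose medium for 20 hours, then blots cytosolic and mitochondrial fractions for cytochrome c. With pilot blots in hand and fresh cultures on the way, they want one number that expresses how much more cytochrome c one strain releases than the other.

Start by following the protein. Suppose mitochondria initially hold an amount T per cell. Stress releases a fraction r, and a fraction e of that leaves in vesicles. If the total is conserved, the mitochondrial, cytosolic and vesicular amounts are:

M = T(1 − r)

C = Tr(1 − e)

V = Tre

The familiar ratio C/(C + M) thus equals r(1 − e)/(1 − re), which understates partial release whenever export occurs. A strain with greater r can even show less cytosolic protein if its e is also greater. In contrast, 1 − M/T equals r whatever the export, and each strain's unstressed control supplies T.

Unequal export is plausible because amyloid-treated microglia appear to load vesicles with cytochrome c through P2X7. That evidence is slim and may not extend to dendritic cells, so measure V, even if LDH leakage is low.

1. Centrifuge every culture's medium at 800 × g for 10 minutes at 4°C, returning pelleted cells to the harvest.
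2. Collect vesicles from the supernatant at 10,000 × g for roughly 30 minutes. Lyse them and add a fixed loading standard, such as 1 µg of carbonic anhydrase.
3. Count the cells, fractionate with digitonin titrated per strain, and blot known cell equivalents of M, C and V.
4. Obtain m by dividing M by a mitochondrial marker verified to be unaffected by low glucose.
5. Estimate percentage loss as L = 100 × (1 − m_stressed/m_control).
6. Present L(strain 1) − L(strain 2) in percentage points, with its confidence interval across independent cultures, together with C and V.

Finally, test the assumptions. With a conserved total, the stress-induced rise in (C + V)/(M + C + V) should rank the strains as L does. Starvation can alter synthesis and degradation, so if protein is missing, assay the residual medium and interpret L as net depletion. Check V for mitochondrial markers, since organelles and apoptotic bodies can sediment there.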